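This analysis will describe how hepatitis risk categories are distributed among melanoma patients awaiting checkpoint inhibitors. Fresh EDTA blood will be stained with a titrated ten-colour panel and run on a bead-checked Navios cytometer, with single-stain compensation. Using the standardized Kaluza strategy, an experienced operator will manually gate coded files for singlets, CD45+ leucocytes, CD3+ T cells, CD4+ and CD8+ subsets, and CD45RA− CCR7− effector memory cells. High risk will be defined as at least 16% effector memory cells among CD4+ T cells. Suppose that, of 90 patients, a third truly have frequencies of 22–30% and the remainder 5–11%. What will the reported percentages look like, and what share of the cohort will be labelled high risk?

I'm comparing each patient with a fixed 16% cutoff, so a consistent measurement bias would not cancel as it might between two groups. Beads check the instrument and single stains set compensation, but neither tells me where CCR7 or CD45RA negativity ends in a patient's cells.

That makes me wonder about the manual gates. CCR7 staining is somewhat continuous, and one operator could consistently count more central memory cells as effector memory than another would. Coding the files would not prevent that. How large would the shift need to be? A patient at 11% would have to gain five percentage points, nearly half the true value, and one at 22% would have to lose more than six, over a quarter of the population. With a titrated panel, a standardized strategy and an experienced operator, I'd roughly expect shifts of one to three points. Those would matter for someone at 15% or 17%, but this cohort has nobody there.

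I also ask whether the stained cells differ from those in circulation. Freezing or prolonged storage can alter CCR7 staining and subset recovery, and beads would not reveal it. Here the blood is fresh, so I see little room for that. Any general cell loss affects the effector memory count and its CD4+ denominator alike, so that error really does cancel.

I expect the reported percentages to form two clearly separated clusters, with about 60 patients near 5–11% and about 30 near 22–30%, each perhaps slightly broadened by measurement. The cutoff falls in the gap, so about 30 of the 90 patients, or one third, will be labelled high risk.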